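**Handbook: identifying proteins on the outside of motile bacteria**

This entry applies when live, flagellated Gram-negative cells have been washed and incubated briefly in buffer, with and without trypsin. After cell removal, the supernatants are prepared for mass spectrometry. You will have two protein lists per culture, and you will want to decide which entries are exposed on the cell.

1. Digest both supernatants for about 20 hours, so that intact control proteins can be detected.
2. Assign hits to anchored, secreted or cytoplasmic classes before subtracting, because secretion need not cancel. Trypsin can change release or recovery, leaving soluble FlgM in the treated sample alone.
3. Record trypsin-only secreted hits as "protease-dependent recovery", since this pattern cannot establish surface location.
4. Compare them with ribosomal proteins and elongation factor Tu, because lysis also releases proteins.
5. Confirm the pattern in your own strain, because the supporting evidence is limited.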